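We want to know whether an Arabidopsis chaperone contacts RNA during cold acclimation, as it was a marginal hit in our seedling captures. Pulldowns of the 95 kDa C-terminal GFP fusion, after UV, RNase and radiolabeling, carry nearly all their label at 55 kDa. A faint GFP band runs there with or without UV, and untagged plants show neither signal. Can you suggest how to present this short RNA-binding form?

The labeled species runs faster than the intact fusion, so it could be a fragment made during extraction. Unirradiated samples undergo extraction too, and cannot show that it existed in seedlings. Before claiming a subpopulation, check whether it grows as lysate stands, fades with protease inhibitors or vanishes with an N-terminal tag.

Its matching GFP signal argues against dismissing it as contamination. Quantify both positions independently, dividing background-corrected label by that band's unsaturated GFP intensity. Do not call the full-length protein inactive, since the kinase may reach its RNA poorly.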